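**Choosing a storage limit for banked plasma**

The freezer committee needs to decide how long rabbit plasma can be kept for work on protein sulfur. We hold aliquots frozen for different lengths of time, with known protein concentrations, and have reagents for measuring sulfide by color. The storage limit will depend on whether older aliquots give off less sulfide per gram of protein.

Most people would first heat the plasma in NaOH with ascorbate, but that risks basing the limit on suppressed readings.

1. Omit ascorbate. Release requires no reductant, and ascorbate sharply cuts the yield in NaOH at 80 °C.
2. Bring 0.5 mg protein to 0.2 M trisodium phosphate, which is more reproducible than NaOH, and 0.12 M SDS, which keeps protein dissolved.
3. Include about 40 mM zinc acetate before heating, or most sulfide is lost.
4. Shake capped at 95 °C for 45 minutes so that release levels off. Then assay the washed pellets and compare storage times.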